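## Lyz2-Cre reporters can miss most tumor neutrophils

In at least one orthotopic mouse mammary tumor model, homozygous Lyz2-Cre with one ROSA26-EYFP allele labels only about a fifth of tumor neutrophils, a smaller share than in the lungs of tumor-bearing mice. That figure applies to mice that also carry a stabilized β-catenin allele. Tumor neutrophils here are CD11b+Ly6G+ cells, which can include granulocytic myeloid-derived suppressor cells. About half of tumor monocytes, macrophages and CD11b+ dendritic cells are labeled. Neutrophil labeling is reportedly higher in healthy blood and spleen.

If you assume that labeling elsewhere carries over to the tumor, you risk overestimating sort yields and leaving most tumor neutrophils out of your analysis.

## Where labeling differs

In the same model, lung myeloid cells are broadly labeled, and alveolar macrophages are almost all positive. Results differ between labs, so check labeling in your own mice, including with other tumors, reporters or genotypes.

## What a YFP-negative cell means

Unlabeled tumor neutrophils may not have recombined the reporter, but this is unproven. They could instead have recombined it and lost detectable YFP through damage in the tumor or during dissociation. Missing fluorescence therefore does not tell you whether your experimental floxed allele is intact.

By default, identify populations by surface markers and treat labeling as a separate measurement. For conditional alleles, one workable design in alveolar macrophages is to compare reporter-positive cells from mutants and controls, each with two Cre alleles and one EYFP allele. Its value in poorly labeled tumor populations is unproven.

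## Check the tumor before sorting on YFP

At your intended endpoint, run flow cytometry on tumors from about three reporter mice per genotype, with alveolar macrophages from identically processed lung as a positive control. Gate live cells by surface markers. Autofluorescence varies, so use a Cre-negative tumor-bearing mouse to set the YFP threshold for each population in each tissue.

If your tumor population is well labeled, proceed and plan yields from your measured fractions. If it is poorly labeled, first try sorting by surface markers, and measure the recombined fraction of any experimental floxed allele by quantitative PCR before treating those cells as mutant.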